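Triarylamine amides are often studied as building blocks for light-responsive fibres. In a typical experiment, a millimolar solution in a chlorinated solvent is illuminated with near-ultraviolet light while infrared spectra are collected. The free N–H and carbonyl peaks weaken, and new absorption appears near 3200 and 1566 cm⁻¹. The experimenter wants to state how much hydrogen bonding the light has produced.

The new bands are in the wrong places for ordinary hydrogen-bonded stacks, which absorb near 3290 and 1655 cm⁻¹.

**1. What do they indicate?**

They point to radical cations and their mixed-valence aggregates with neutral molecules. The assignment has limited support, so check whether the 1566 cm⁻¹ band rises in step with 820 nm absorption and the EPR radical count.

**2. What does free N–H loss measure here?**

It sets a ceiling on bonding. Calculate α = 1 − A/(cℓε) from the free band's area, total concentration, path length and the dissociated neutral molecule's integrated molar absorptivity. Quote the pre-illumination value as an estimate, and the later value and increase as "at most", alongside the radical content. Deducting that content is no remedy, because each radical can disturb the spectra of several molecules.

**3. What would demonstrate light-driven bonding?**

Both 3290 and 1655 cm⁻¹ bands must grow beyond those of a dark control with matching age and thermal history, and a structural measurement such as prompt scattering must agree. Otherwise, the true increase could be zero.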